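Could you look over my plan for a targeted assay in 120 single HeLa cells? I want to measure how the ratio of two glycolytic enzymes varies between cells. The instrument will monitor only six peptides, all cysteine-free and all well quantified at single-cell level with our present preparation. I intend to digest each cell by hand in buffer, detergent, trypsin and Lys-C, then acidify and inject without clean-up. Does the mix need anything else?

Keep your mix as it is, with neither reduction nor alkylation.

Skipping both has a cost when the aim is to identify as much as possible. In manual one-well digests of single HeLa cells, peptides containing cysteine escape detection unless a reducing agent opens their disulfides. For discovery work, you would therefore include dithiothreitol (DTT), acidify and chill the digest, and search with unmodified cysteine, for roughly a fifth more precursors. As laboratories don't all see the same benefit, you would also compare your mix with and without it.

What settles your case is the target list. None of your six peptides contains cysteine, and you already quantify them all well. The instrument will record only those targets, so any additional peptides made detectable by DTT would never enter the enzyme ratio. You would be altering a working assay to gain identifications that you don't collect.

Digest, acidify and inject all 120 cells as you have planned, and calculate the ratios from your existing six peptides.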